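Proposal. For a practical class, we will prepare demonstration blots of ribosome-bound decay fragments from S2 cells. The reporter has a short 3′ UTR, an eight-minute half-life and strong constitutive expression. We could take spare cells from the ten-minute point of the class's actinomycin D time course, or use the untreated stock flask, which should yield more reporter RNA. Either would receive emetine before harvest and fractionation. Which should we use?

Review. The sources differ in whether the molecule being broken down is still being manufactured. Ongoing production gives a bright signal, but most of it comes from material that has yet to be attacked. Once production ends, that material dwindles while continuing to feed the intermediates, whose share rises.

In the stock flask, new transcripts will keep the full-length band overwhelming. Students might see fragments only on a long exposure, and leave believing that ribosomes carry nothing but intact messages.

Use the time-course cells. About one half-life without transcription, followed by emetine, enriches ribosome-bound fragments in cells with normal nucleases, and your ten-minute point is close to that. Make sure that the actinomycin D is at 5 µg/mL. At ten minutes, add emetine directly to 100 µg/mL, and harvest ten minutes later. Avoid leftovers from the end of the course, since by 32 minutes about 94% of the full-length RNA is gone. Fractionate on 15–40% sucrose and probe each end of the coding region, so that students can look for shortened polysomal species retaining only the 3′ part.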